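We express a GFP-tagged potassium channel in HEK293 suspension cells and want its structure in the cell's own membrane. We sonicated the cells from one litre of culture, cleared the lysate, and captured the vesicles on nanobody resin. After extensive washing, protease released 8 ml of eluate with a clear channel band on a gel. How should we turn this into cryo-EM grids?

Run the eluate over a size-exclusion column and freeze the void peak. This follows from how the image forms.

A micrograph projects everything in the ice, so each particle image is the sum of channel, membrane, surrounding solutes and noise. Washing leaves some cellular proteins and fragments, and elution adds protease. Even when individually invisible, these probably raise the background enough to hinder alignment.

A centrifugal filter concentrates everything above its cutoff, leaving the ratio of retained contaminants to vesicles unchanged. Porous beads lower that ratio because they delay small material while vesicles pass outside them. Contrast and distribution can therefore improve greatly without the vesicles being fractionated.

At 4 °C, concentrate to 0.5 ml, spin at 10,000g for 2 minutes, and inject onto a Superose 6 Increase 10/300 column in elution buffer. Pool the void, typically at 8.5–9 ml, concentrate to about 30 µl, and freeze immediately.

The evidence is limited and the contaminants are unidentified, so also image pre-column eluate at matched vesicle concentration and similar ice thickness.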